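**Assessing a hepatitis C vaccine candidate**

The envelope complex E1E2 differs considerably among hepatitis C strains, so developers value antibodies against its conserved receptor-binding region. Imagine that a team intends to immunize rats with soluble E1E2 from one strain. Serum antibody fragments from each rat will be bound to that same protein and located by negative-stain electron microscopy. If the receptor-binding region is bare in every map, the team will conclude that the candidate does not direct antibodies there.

A bare region on one probe is too little evidence for that conclusion. Rabbits vaccinated with the HIV-1 trimer AMC011 show why: some have responses to the gp41 subunit that go unseen on AMC011 yet appear on the related AMC009. A comparable blind spot in E1E2 maps could lead the team to abandon a useful candidate.

Select a stable E1E2 that conserves the region, trying first one of the same subtype with roughly 85% amino acid similarity. Weak ELISA binding does not disqualify it. Image every negative serum on this protein and once more on the vaccine protein, holding fragment input and particle number equal. When only the relative contributes sites, adopt both for all rats. When the repeat contributes sites, turn first to replicates or more particles. When neither does, retain the original probe.

A student might ask, "Can we count on the second protein to find whatever we missed?" No. Its benefit has not been established for E1E2, and even two maps give only a minimum. Run the comparison before judging the candidate, and report a persistently bare region as "not detected with these probes."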